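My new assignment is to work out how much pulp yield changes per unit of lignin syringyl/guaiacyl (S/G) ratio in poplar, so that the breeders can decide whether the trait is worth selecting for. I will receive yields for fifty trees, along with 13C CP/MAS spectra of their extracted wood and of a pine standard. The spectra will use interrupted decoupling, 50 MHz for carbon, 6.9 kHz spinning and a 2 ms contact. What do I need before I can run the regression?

The S and G signals in these spectra overlap, but they sit at known positions, so I can separate them by fitting peaks whose amplitudes alone vary from tree to tree. That matters for my slope. Subtracting the pine standard would roughly halve the ratios relative to HSQC and shrink their spread, exaggerating any change in yield per unit of S/G.

I'll tune a model on one representative spectrum, with S at 153 ppm, G at 148.5 and 146.5 ppm and any overlapping neighbors. With its positions, widths and shapes locked, my predictor becomes the area ratio A(153) / [A(148.5) + A(146.5)]. Fitting overstates the lowest ratios, so I'll watch how much those trees pull on the line.

Labs don't all get the same results here, so a few trees from the bottom, middle and top will get both treatments first. Agreement lets me regress on either set. Disagreement means running HSQC on those trees. If both methods miss it badly, the breeders get only a method-specific trend. Otherwise, I'll calculate their slope from whichever comes nearer.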